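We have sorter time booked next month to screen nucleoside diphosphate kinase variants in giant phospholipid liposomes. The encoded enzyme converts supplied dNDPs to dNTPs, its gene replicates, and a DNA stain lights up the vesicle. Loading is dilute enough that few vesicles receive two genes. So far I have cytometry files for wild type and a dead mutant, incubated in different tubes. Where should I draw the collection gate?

Hold off on gating, because dead variants may brighten on nucleotides leaked by their neighbors, charged though these are. Make vesicles with about 30 mol% cholesterol to improve retention. Encapsulate each control separately, giving the dead population a distinguishing membrane label. Incubate them apart and combined 1:1, mixing after any freeze-thawing and keeping DNase outside. Dead vesicles that brighten more beside producers indicate cross-feeding, which template-specific qPCR can confirm. Set your gate against that mixed background. This cholesterol level is unproven for your system, so include a cholesterol-free comparison.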